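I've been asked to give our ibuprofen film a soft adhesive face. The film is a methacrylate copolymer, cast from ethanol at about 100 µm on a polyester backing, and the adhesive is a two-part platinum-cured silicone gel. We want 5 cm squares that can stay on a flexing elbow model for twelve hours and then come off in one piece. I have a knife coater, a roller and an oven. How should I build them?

One layer has to keep hold of another through bending and a final pull. Assembly asks very little of such a contact, so a weak one passes unnoticed until conditions change. Hydrogel microneedles held in skin by a loose weight can lift out once liquid is added, and the drug then seems unable to cross.

For me, the thing that could lose its seating is the gel. Curing it apart and rolling it on would shelter both drug and catalyst, but silicone laminated to an acrylic adhesive matrix can stay behind at removal, probably because it never wets and anchors. My polymer is different, so I only suspect the same. If it happens, I might abandon the gel when the assembly was at fault.

I'll start by coating the freshly mixed liquid onto the film and curing it in position. That means getting ethanol below 1%, applying 15–20 mg/cm² rather than a doubtful 10, and trying 80 °C for 20 minutes. Ibuprofen needs its own trial at that temperature, so I'll assay content and release. Then I'll flex and peel a few squares, with laminated ones for comparison. A good square should leave nothing behind. If mine smear, I'll revisit drying, thickness and cure.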